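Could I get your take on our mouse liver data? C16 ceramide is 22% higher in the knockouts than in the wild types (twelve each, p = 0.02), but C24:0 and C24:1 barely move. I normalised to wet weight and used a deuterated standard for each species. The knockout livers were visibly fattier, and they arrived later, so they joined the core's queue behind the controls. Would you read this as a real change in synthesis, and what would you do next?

I wouldn't read it as a change in synthesis yet. The difference may be real, but genotype is confounded with run order, and the p value cannot separate them. Even with matched deuterated standards, sphingolipid area ratios can drift over days. If the calibration slope rose 20%, later samples would read about 20% high on the earlier curve. A different spike or storage history could also separate the groups. The steady C24 species argue against a general error, though not one affecting C16 alone.

I would take these steps in order.

1. Ask the core for extraction and injection dates, standard lots, each species' calibration slopes and QC results. Drift may be absent or go either way, but a similar C16 rise in their slopes or QCs would point to a batch effect. If they ran several curves, recalculate samples and QCs against the acceptable one nearest in time.

2. Re-extract all 24 livers together, blinded and randomised, using about 20 mg from the same lobe and one standard mix. Run them interleaved beside a fresh curve, with a pooled QC every six injections. This is the deciding experiment. If tissue is short, reinject the extracts the same way, although that only tests the instrument run.

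3. Measure protein and triglyceride in those homogenates, and report ceramides per protein as well as wet weight. Fat dilutes the lean tissue, so wet weight could be understating a rise in all three species. You can check the C16 to C24:0 ratio today, since it is independent of the denominator, though it won't cancel drift in C16 alone.

4. Check that age, sex, diet, fasting and collection dates matched. If the groups were raised or collected separately, confirm in littermates. Plot C16 against triglyceride within each genotype too, because it often rises with steatosis itself.

5. If the difference survives, measure C16 dihydroceramide, sphingomyelin and hexosylceramide, along with CerS5 and CerS6 expression. Higher dihydroceramide would support synthesis, while lower sphingomyelin might suggest hydrolysis. A synthesis claim needs a tracer, such as labelled serine or palmitate followed over a few hours in primary hepatocytes.

A successful repeat without the tracer would justify saying that the knockout livers contain more C16 ceramide, with the mechanism still open.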